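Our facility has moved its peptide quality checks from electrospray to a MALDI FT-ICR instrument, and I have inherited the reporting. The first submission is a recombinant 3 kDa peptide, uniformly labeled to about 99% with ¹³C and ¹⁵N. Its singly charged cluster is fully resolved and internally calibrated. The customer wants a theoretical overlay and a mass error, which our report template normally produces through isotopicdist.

First I will switch the template to emass for direct centroid calculation. Whatever the ion source, merely editing isotopicdist's abundances can leave such a peptide over 5 ppm out, so my reported error would mostly describe the software. That figure is tentative and cannot serve as a correction. To check for myself, I will calculate the unlabeled monoisotopic mass + 1.0033548 Da × carbon count + 0.9970349 Da × nitrogen count. Only when a 100% simulation agrees to well under 1 ppm will I compare the protonated pattern at 99% with the spectrum.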